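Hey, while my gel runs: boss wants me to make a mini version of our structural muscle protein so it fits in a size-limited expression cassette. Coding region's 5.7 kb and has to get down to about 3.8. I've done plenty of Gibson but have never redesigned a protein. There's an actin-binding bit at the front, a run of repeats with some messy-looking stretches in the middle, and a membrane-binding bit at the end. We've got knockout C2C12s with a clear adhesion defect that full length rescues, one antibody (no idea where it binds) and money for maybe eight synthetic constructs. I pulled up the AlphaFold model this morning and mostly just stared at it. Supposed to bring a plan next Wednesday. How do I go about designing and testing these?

Keep both binding ends and remove whole repeats from the middle, as was done for micro-dystrophin. You need to lose about 635 residues, plus room for a tag.

1. Map the repeat boundaries using UniProt, InterPro and an orthologue alignment. Colour the AlphaFold model by confidence, and use its predicted aligned error plot to see which parts fold together.
2. Mark known binding sites, disease missense variants and conserved patches to keep. Don't assume the messy stretches are disposable, since they may be hinges or spacers.
3. Design six variants: three removing different repeat blocks, two varying the hinges retained, and one smaller gamble. Join equivalent positions in the repeats, and rerun AlphaFold to check for broken folds. Save two constructs for a second round.
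4. Give everything, including full length, the same small tag, since you might delete your antibody's epitope. Confirm that tagged full length still rescues.
5. Compare adhesion in the knockouts against full length and empty vector in three independent experiments. Check size by western and localization by staining, and match expression, because overexpression can flatter weak designs.
6. Test the best two in differentiated myotubes, using the final cassette.

If a variant is unstable, move its junction. If it localizes but doesn't rescue, swap in different repeats or a hinge. The sequence you removed may still be dispensable, since a big deletion can disable an intact neighbouring domain or leave the binding ends too close together.

For Wednesday, bring the domain map with your six designs underneath. Building them by Gibson from your full-length plasmid could save most of the synthesis budget.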